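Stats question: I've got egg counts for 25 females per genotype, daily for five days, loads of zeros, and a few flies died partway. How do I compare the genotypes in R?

I'd fit a negative binomial mixed model to the daily counts, with a random effect for female, since her five days aren't independent.

1. Make one row per female per day, with a unique ID for each female and day as a factor. Enter NA after death, and for the partial day on which she died. Keep her earlier counts and all zeros from living flies.

2. Plot each female's counts over time, to see whether the zeros are scattered or come from females that never lay.

3. Fit the model, adding block as a term if you ran several batches.

```r
library(glmmTMB); library(DHARMa); library(emmeans)
m <- glmmTMB(eggs ~ genotype + day + (1|female),
             family = nbinom2, data = d)
```

4. Check the fit. A negative binomial often handles lots of zeros by itself, so only add zero inflation if there is an excess and AIC improves.

```r
r <- simulateResiduals(m)
plot(r); testZeroInflation(r)
mz <- update(m, ziformula = ~genotype)
AIC(m, mz)
```

5. Compare genotypes, reporting the ratios of laying rates with confidence intervals. If you use `mz`, these ratios describe only the count component, so report the excess zeros too.

```r
e <- emmeans(m, ~genotype, type = "response")
summary(pairs(e), infer = TRUE)
```

If the time courses differ, fit `genotype * day` and compare within days using `~genotype | day`.

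If most zeros come from females that never lay, split the question. Compare the proportion that ever laid with `fisher.test`, then run the model on layers only. Do this also if a genotype is all zeros, because the model can't estimate its ratio.

Should the model not converge, sum each female's eggs and use `MASS::glm.nb(total ~ genotype + offset(log(days_observed)), data = totals)`.

Report deaths per genotype, and rerun without those females as a check, since dying flies often stop laying first. If deaths cluster in one genotype, also compare five-day totals without the offset, which counts early death as lost output.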